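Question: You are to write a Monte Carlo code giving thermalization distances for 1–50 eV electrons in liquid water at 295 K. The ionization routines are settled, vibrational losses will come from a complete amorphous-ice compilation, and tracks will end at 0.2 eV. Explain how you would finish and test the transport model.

Model answer: The missing component, elastic scattering, could conveniently be copied from measurements on another phase. However, a dataset that transfers well for one process need not do so for another, since each value depends on the sample and on how it was extracted.

Here, ice elastic values can randomize direction too slowly and exaggerate distances, especially below 20 eV. No single multiplier corrects all energies. The reason is unknown and laboratories disagree, so the finished code must be tested.

I would load elastic mean free paths derived from liquid microjets, convert them using σ = 1/(nλ) with n = 33.4 nm⁻³, and sample deflections from their matching angular distributions. I would confirm that σ(1 − ⟨cos θ⟩) recovers the liquid momentum-transfer cross section. Finally, I would compare with both photoinjection distances below 2.5 eV and the 7–8 nm root-mean-square radiolysis separation at 8–14 eV.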